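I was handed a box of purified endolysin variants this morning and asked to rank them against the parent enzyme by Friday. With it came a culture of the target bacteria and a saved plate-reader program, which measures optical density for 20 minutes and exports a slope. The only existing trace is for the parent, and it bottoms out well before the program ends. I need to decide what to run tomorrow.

That program suits the parent, but I need one that suits the slowest variant. If wall damage has to build up before cells burst, which is plausible though unproven, a weaker enzyme could sit flat past the first hour and then clear the well. I would have ranked it as zero.

So the main change is to record for three hours minimum, extending if anything is unfinished. My variants may all prove quick, but I can only trim the run after seeing that. I will match concentrations, since dilution also lengthens the delay, and carry enzyme-free wells, since cells lose turbidity unaided.

One slope cannot say both when lysis starts and how fast it goes. I will fit the corrected readings to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. From the high and low plateaus A1 and A2, midpoint t0 and width τ, I get two rankings, by lag, t0 − 2τ, and by maximal rate, (A1 − A2)/(4τ). Anything falling immediately gets a directly measured steepest slope and an unresolved lag.

I also need agar plates for treated and control counts at one and three hours, to see whether late starters kill just as thoroughly.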